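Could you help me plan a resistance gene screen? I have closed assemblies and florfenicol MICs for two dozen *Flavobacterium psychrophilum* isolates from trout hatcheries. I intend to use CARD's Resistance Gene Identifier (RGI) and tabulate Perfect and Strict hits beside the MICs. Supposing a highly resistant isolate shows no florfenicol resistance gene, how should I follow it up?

It could carry a floR that your output hides, or it could resist by another route. With high-level resistance I would favour hidden floR, whereas mildly reduced susceptibility also turns up with no detectable floR.

The online RGI of 2023–2024 scores a complete, 99%-identical floR variant in this species just beneath the bitscore cutoff of 750. That makes it Loose, and your table would omit it unless it were nudged to Strict.

Start with a public assembly carrying this 413-amino-acid variant. Run your intended settings, then `rgi main` with `--include_loose`, then ResFinder. If only the last two find floR, rescreen your isolates.

I would first try keeping Loose hits with at least 80% protein identity and 80–120% of the reference length, treating those limits as adjustable. The background hits in this species sit under 70% identity. Verify that each alignment covers most of the reference, compare its score with the cutoff, and look for a corresponding imperfect match in ResFinder.

Pursue other mechanisms only for resistant isolates in which both searches come up empty.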